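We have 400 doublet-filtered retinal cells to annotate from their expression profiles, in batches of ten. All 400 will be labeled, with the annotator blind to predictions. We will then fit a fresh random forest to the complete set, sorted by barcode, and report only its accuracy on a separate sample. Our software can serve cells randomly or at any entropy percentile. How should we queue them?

A selection rule can handicap a learner when it decides which examples are never seen. With a limited budget, picking cells near the 75th entropy percentile does worse than picking randomly, probably because it misses both the hardest cells and the population's breadth. In that setting you would remove artifacts separately and label the most uncertain cells.

Your interim models might well show that handicap if you chose such a setting. But you won't report them, and every queue ends with the same 400 cells labeled. The final forest starts afresh from a table sorted by barcode, so it has no record of which came first.

Use the ordinary random queue, or whichever is most convenient. Work through the forty batches, fit the forest to the complete set, and score it on your separate sample.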